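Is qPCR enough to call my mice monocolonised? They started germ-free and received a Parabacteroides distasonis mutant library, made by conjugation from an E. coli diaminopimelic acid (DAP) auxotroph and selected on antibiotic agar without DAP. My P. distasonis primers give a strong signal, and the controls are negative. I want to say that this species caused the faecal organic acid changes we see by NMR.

Test the inoculum and the mice for your E. coli donor first. It can survive that selection, though how often is unknown, and could change organic acids while remaining invisible to your primers. Plate the outgrown inoculum aerobically with and without DAP, and identify any colonies. Even if none grow, run shotgun profiling or E. coli qPCR on stool DNA, with germ-free, blank and donor-spiked controls. Confirm hits by donor markers and culture. Claim monocolonisation, stating your detection limit, only if you find P. distasonis alone. If donor is present, report a mixed exposure.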